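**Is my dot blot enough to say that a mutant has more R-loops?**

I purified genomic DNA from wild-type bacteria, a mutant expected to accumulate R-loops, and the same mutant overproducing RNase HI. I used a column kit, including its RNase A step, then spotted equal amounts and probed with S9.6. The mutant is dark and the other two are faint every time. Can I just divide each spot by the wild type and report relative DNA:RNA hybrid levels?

**Best answer**

Not yet, because double-stranded RNA (dsRNA) can give you exactly that pattern. S9.6 binds it only about five to six times more weakly than hybrids, and it can get through your kit because RNase A prefers single strands.

The rescue doesn't settle the matter. Contaminating dsRNA can also be highest in the mutant and drop when RNase HI is overproduced, possibly because R-loops lead to truncated, structured transcripts. That explanation is unproven, and the size of the problem in bacteria is poorly documented, so measure it in your own DNA.

1. Prepare all strains the same way. Try half the kit's usual RNase A, since it can attack hybrids too.
2. Put two aliquots of each preparation, about 300 ng apiece, in RNase III buffer.
3. **Add about 2 units of RNase III to both tubes to destroy dsRNA, and add RNase H to just one.** Do this for every strain.
4. Include a third tube without enzymes to see how much dsRNA was contributing.
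5. Incubate everything for three hours at 37°C.
6. Extract with phenol/chloroform and precipitate with ethanol. Spot equal amounts, about half of each tube, on one membrane and probe with S9.6.
7. Compare strains using **hybrid signal = signal after RNase III − signal after both enzymes**.

Each strain needs its own subtraction, because wild type can't tell you how contaminated the mutant is. The spot given both enzymes should be almost blank. If it isn't, use more enzyme or digest longer, and never count the leftover as hybrid. RNase H alone can reveal contamination, but the remaining background may hide a real difference.

Your mutant may well have extra hybrids, and after these digests the rescue becomes good supporting evidence. Until then, call the signal "S9.6-reactive material." Even the corrected blot is semiquantitative and sees only hybrids that survive extraction, so a blank won't exclude rare or transient R-loops.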